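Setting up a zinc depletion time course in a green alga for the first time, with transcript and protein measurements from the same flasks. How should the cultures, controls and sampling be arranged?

I'd use four independent cultures, each split into paired flasks with and without zinc.

1. Soak plasticware in dilute hydrochloric acid, rinse with ultrapure water, and prepare zinc-free trace elements.
2. Wash mid-log cells twice in zinc-free medium and inoculate both arms at about 100,000 cells per mL.
3. Pilot first, since internal stores may necessitate a second transfer.
4. Sample at 0, 12, 24, 48, 72 and 96 hours under continuous light, diluting to maintain exponential growth. Then restore zinc and sample 3 and 24 hours later.
5. Split each harvest for RNA, protein and cell counts, freezing pellets immediately. Remove under a third of the culture overall.
6. Confirm depletion by ZIP transporter induction and, ideally, ICP-MS of EDTA-washed cells.

Avoid rubber stoppers, which leach zinc.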